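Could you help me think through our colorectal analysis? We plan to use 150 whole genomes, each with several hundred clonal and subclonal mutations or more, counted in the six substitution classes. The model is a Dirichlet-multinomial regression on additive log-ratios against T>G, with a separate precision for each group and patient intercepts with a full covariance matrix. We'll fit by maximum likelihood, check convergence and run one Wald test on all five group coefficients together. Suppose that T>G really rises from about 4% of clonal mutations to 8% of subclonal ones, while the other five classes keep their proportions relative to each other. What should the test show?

The test should reject decisively, with all five group coefficients negative and close to −0.74 for subclonal relative to clonal mutations.

The other five classes together fall from 96% to 92%, so each is multiplied by about 0.96 while T>G doubles. Every ratio to T>G is therefore multiplied by about 0.48, whose natural logarithm is −0.74.

You have ample power. With 300 mutations per group, a patient contributes about 12 clonal and 24 subclonal T>G mutations. Counting noise alone gives a standard error of roughly 0.37 for that patient's shift, or roughly 0.03 across 150 patients. Even if overdispersion tripled this, the effect would be about eight standard errors from zero.

Since the class that changes is also your baseline, you might wonder whether the result depends on that choice. It does not. Switching baseline is an invertible linear transformation of the coefficients, and your full covariance matrix allows the patient intercepts to transform with them. The fitted proportions, group precisions and joint Wald statistic on five degrees of freedom stay the same, apart from numerical error. Against C>T, for example, you would see one coefficient near +0.74 for T>G and four near zero, with the same joint p-value.

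Report that the spectrum differs between clonal and subclonal mutations, and use the fitted proportions to show that the five matching coefficients describe a single change, the relative enrichment of T>G.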